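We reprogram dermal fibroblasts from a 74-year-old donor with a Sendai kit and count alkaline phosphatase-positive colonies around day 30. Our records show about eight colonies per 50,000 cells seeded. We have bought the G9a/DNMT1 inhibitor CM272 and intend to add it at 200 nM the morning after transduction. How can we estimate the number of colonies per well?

A colony appears only if a cell receives the factors, keeps making them long enough, and responds. As a rough model,

colonies = N × d × k × r,

where N is cells seeded, d is the fraction transduced, k is the fraction of those sustaining expression, and r is their chance of reprogramming.

CM272 raises r by helping the factors bind chromatin. With lentivirus, expression is unchanged, so yield roughly triples. Predicting 24 colonies here assumes that k also stays constant.

But Sendai sustains expression by replicating its RNA, and CM272 induces type I interferon response genes in fibroblasts. If k approaches zero, so does the product, however large you make N or r. The drug cannot reprogram cells alone.

Your planning estimate must therefore allow for zero. Keep Sendai without CM272 and expect about eight colonies, or switch to episomal plasmids and treat after transfection.

Evidence for this failure is limited, and interferon is its probable, unproven cause. To examine k, follow vector RNA and viability for a week in a few treated and vehicle wells. RNA loss from healthy treated cells suggests antiviral restriction.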